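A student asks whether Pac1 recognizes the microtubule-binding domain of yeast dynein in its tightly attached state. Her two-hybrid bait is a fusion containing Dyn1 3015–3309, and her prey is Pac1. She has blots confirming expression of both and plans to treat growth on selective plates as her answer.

**1. Why would absent growth be inconclusive?**

Her bait behaves as the weak 89:82 stalk register, which can mask partner binding. Just four residues separate it from the 85:82 construct.

**2. What should she build?**

She should graft Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, then confirm that the purified fusion binds microtubules with a Kd around 1 µM.

**3. What if the contact requires the stalk?**

She should test a purified 3019–3309 fusion cross-linked through K3077C/A3250C, working in vitro under non-reducing conditions to preserve the disulfide.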